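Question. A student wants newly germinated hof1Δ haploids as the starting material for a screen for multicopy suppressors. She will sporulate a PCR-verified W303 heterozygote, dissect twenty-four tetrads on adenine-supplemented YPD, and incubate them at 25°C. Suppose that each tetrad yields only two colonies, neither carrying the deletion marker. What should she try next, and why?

Model answer. The plan tests survival in a single environment, chosen on the assumption that cool and rich is as gentle as possible. Medium and temperature can act together, however, so failure under one pairing does not show that a mutant cannot live. Here the missing spores would be the hof1Δ class. She might wrongly declare the gene essential and abandon the screen. Cooling the same plates further would recover only some spores, while hunting for rare vigorous survivors could give her strains that are already suppressed.

She should change the medium. It is an observed property of W303 hof1Δ, with no known explanation, that spores which die on YPD at 25°C mostly grow on synthetic glucose medium. She should dissect more of the same sporulation onto nonselective synthetic complete plates containing adenine, tryptophan, leucine, histidine and uracil, and allow about four to seven days at 25°C. The ratio of mutant to wild-type colonies should then approach one. She should promptly freeze several typical small segregants and keep them on synthetic medium at 25°C, replacing the YPD growth steps in her library transformation protocol as well.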